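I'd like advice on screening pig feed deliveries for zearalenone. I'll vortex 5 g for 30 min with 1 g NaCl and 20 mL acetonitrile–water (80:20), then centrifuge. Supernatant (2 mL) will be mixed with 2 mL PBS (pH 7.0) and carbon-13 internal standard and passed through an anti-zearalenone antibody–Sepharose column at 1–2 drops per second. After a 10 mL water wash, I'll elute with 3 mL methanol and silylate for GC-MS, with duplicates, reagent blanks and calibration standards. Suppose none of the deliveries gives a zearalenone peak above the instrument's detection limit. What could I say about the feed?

A negative result is only meaningful if the column would have captured any zearalenone present. Mixing 2 mL of your extract with 2 mL of PBS leaves about 40% acetonitrile. Antibody columns generally need roughly 10–15% or less, because higher levels disrupt the antibody and keep this hydrophobic analyte in solution. Much or all of the zearalenone would probably run through to waste, so contaminated feed could give no peak.

Reagent blanks and directly prepared calibrants would look normal. Your carbon-13 standard would reveal the failure, because it would be lost too, but it cannot correct a signal that has vanished. The instrument's detection limit says nothing about those losses.

Dilute the 2 mL of extract with about 18 mL of PBS, giving 8% acetonitrile, and load it all. Then check internal standard recovery in every sample and establish the method's detection limit with spiked feed.

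As written, you could not call the feed free of zearalenone, or even below a limit. The deliveries would need retesting.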